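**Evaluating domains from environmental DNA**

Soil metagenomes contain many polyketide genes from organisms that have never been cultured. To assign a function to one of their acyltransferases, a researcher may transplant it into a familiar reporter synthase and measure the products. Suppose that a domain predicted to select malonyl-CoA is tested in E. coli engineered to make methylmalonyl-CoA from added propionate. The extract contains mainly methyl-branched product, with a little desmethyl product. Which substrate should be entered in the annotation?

Neither assignment is yet supported by the assay. A product ratio reflects the module's selectivity multiplied by the relative abundance of its substrates. E. coli holds malonyl-CoA at low levels and draws on it for fatty acids, while the propionate feed builds up its competitor. A true malonyl domain may consequently deliver a large excess of branched product.

A fair test supplies the missing substrate. Equip the host with Rhizobium trifolii matC and matB, so that it takes up malonate and joins it to CoA. Grow it in rich defined medium to an OD600 of 0.6, then incubate for six days at 18 °C with 0.1 mM IPTG and 20 mM each of propionate and neutralized sodium malonate. Include the parent host, and run both without malonate too. Quantify both products, looking for an absolute gain in desmethyl product that requires genes and feed together.

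The balance can change by over two orders of magnitude, although experience covers few domains. Where it changes little, measure malonyl-CoA by LC-MS before questioning the prediction or the hybrid's folding.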